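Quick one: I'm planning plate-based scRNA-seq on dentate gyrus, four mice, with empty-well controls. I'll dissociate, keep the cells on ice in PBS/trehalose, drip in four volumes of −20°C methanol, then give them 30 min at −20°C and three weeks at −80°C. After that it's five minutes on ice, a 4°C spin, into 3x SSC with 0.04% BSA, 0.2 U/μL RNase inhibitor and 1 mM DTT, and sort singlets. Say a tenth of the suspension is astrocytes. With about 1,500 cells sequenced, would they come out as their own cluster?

A tenth of 1,500 cells is about 150 astrocytes, or roughly 100 after allowing for failed wells and quality filtering. Astrocytes differ strongly from neurons, microglia and oligodendrocytes across many abundant transcripts, so a few dozen reasonable profiles would usually suffice to separate them.

The first concern is RNA degradation during fixation, storage or rehydration. To erase the cluster, it would have to leave too few usable transcripts to recognise even broad cell types. Cold 80% methanol dehydrates cells and precipitates proteins, suppressing RNase activity, and very little happens over three weeks at −80°C. Rehydration is the vulnerable step, because RNases can recover and RNA can leak from permeabilised cells. However, cold, high-salt SSC with RNase inhibitor and DTT is well suited to limiting both. Some loss of complexity is plausible, but loss of astrocyte identity is unlikely with prompt sorting.

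Selective loss during spinning and sorting is another possibility, since fixation changes scatter and astrocytes can resemble debris once their processes are sheared off. Their share would have to fall roughly fivefold to threaten detection. With a tenth already present in the suspension and a reasonably inclusive gate, that is unlikely.

Finally, radial glia-like stem cells in the dentate gyrus share much of the astrocyte programme. They could sit beside or partly within the cluster, but this affects fine annotation and would not merge astrocytes with the other major populations.

Yes, astrocytes should form their own cluster, probably of roughly 100 to 150 cells, and the protocol can stand as planned. The cluster should be identifiable by joint expression of Aldoc, Slc1a3, Aqp4, Gja1 and Sox9, with contributions from all four mice and transcript counts well above the empty wells.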